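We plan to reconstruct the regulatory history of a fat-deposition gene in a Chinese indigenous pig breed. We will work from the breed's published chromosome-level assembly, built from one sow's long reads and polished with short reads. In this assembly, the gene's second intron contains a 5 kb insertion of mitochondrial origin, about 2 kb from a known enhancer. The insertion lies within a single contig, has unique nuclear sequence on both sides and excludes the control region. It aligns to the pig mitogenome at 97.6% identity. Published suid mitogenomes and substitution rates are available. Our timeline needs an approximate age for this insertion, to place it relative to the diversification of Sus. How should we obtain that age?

A 5 kb insertion at 97.6% identity differs from the pig mitogenome at about 120 positions. The quick calculation divides 2.4% by twice the mitochondrial substitution rate. However, the copy began evolving much more slowly once it entered the nucleus, so most subsequent change should lie on the mitochondrial side. Its donor may also have belonged to a different lineage from the reference. Both points favour placing it on a dated tree.

If a carefully built tree still gave the wrong age, I would first suspect the assembled sequence. Mitochondrial short reads greatly outnumber nuclear ones, and during polishing they can map to an insertion and overwrite it with modern mitochondrial bases. That would make it look too young.

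Does this insertion look overwritten? At this similarity, mitochondrial reads could map along nearly all of it, so wholesale replacement should have left it almost identical to the mitogenome. The surviving differences argue against that. Partial replacement remains possible, though, and would bias the date without disturbing the contig.

The other worries are smaller. Unique flanks within one contig favour a real insertion over a misjoin. The absent control region removes the sequence most prone to repeated substitutions. The enhancer is 2 kb away and unlikely to constrain the whole insert, while using one sow limits what you know about its frequency more than its age.

I would align the insertion with the matching segment of suid mitogenomes, including African outgroups, and place it on a dated mitochondrial tree, allowing its branch a separate, slower rate. Report the interval for its split from the closest mitochondrial lineage as an approximate upper bound, since the donor lineage may have diverged before the transfer. First, check the sequence against the sow's long reads anchored in the nuclear flanks, and use their consensus wherever it clearly disagrees. I am fairly confident this will place the insertion broadly within the history of Sus, but it may not resolve closely spaced species splits.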